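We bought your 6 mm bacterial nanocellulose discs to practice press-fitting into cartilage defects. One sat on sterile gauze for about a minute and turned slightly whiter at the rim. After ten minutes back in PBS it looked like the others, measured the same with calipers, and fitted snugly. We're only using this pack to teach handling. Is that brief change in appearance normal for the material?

Yes, that's normal for bacterial nanocellulose. It is mostly water held in a fine fibre network, and gauze wicks some away from the rim, changing how it scatters light. Since the appearance recovered and the size and fit are right, carry on using that disc.

For your teaching sessions:

- Keep the discs in a dish of PBS until the defect is ready.
- Transfer them with a spatula or blunt forceps, as pinching squeezes water out.
- Wet any gauze with PBS before resting a disc on it.

A disc left to dry completely collapses into a thin film and usually won't regain its thickness, so keep the lid on between demonstrations.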